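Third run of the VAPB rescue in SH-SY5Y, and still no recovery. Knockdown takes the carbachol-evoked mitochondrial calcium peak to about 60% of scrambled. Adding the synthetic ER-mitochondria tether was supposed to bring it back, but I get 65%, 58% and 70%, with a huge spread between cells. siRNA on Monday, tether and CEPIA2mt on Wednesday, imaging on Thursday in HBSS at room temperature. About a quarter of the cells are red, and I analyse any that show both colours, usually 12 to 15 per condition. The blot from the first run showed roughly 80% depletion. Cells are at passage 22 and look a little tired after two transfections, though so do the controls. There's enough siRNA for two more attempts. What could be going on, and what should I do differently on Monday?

My best bet is variable tether expression, with high levels clumping mitochondria or squeezing out IP3 receptors. The tether may also be poorly targeted, even in bright cells. Alternatively, knockdown may reduce ER calcium release, which tethering won't fix.

1. Before Monday, plot your existing peaks against red intensity, both whole-cell and on mitochondria, noting diffuse signal or perinuclear clumping. If dim cells recover, use a third as much tether DNA and preset an intensity window.
2. Run scrambled and knockdown, each with tether or an anchor-only red control, and repeat the blot.
3. Image 40 or more cells per condition at 37°C on Friday, allowing extra recovery.
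4. Measure cytosolic calcium in spare wells. A smaller peak after knockdown points to release.

If the tether boosts only scrambled responses, it may depend on native contacts. In that case, or if it targets poorly or lowers scrambled responses, try a longer spacer and recheck localisation. Save the last attempt for that, alongside siRNA-resistant VAPB to check for an off-target effect.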